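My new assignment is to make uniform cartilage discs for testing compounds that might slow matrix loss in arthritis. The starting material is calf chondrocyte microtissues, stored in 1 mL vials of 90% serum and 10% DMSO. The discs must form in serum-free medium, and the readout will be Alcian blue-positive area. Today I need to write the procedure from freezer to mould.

Direct dilution could give me pale discs before any treatment. Abrupt protein withdrawal can kill surface cells, presumably through oncotic shock, leaving persistent glycosaminoglycan-poor joints despite good overall viability.

I will therefore clear the DMSO while protein remains high. After thawing at 37 °C, each vial gets 10 mL of DMSO-free medium with 90% serum, then five minutes in 50% serum, five in 10%, and a serum-free wash, all warm. The evidence is slight and may not carry over to calves, so I will check against directly diluted and never-frozen material.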